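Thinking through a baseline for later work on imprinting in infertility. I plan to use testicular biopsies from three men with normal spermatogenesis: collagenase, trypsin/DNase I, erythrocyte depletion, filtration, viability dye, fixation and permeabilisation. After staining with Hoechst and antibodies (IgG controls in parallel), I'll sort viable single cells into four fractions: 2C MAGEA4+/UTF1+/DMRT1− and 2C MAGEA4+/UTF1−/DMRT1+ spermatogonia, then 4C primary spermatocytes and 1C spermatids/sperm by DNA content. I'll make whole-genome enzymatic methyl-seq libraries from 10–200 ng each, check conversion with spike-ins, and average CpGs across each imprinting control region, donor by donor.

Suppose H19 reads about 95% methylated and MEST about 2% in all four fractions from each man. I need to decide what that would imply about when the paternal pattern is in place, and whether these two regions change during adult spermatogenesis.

Averaging methylation across a region works best on clean DNA from a uniform population. Fixed, sorted testis cells could depart from that in two relevant ways.

First, biopsies contain somatic cells, and the 4C and 1C gates rely on DNA content alone. Somatic DNA is about 50% methylated at both regions, so carryover would pull H19 down and MEST up. A 20% contribution would put MEST near 10%. A reading of 2% limits it to roughly 4%, even if all that signal were contamination. Nor could contamination plausibly create the same near-extreme values in every fraction.

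Second, enzymatic conversion needs accessible DNA, and unfixed spike-ins do not fully represent crosslinked material. However, the loci check each other. Poor deamination would inflate MEST, while poor protection of methylcytosine would depress H19. Values of 2% and 95% in the same library leave little room for either failure.

Regional averaging is also safe here. An intermediate value could hide different alleles or subpopulations, but these values require nearly all copies, from both parental origins, to share the same state.

The result would therefore show that the paternal pattern, with H19 methylated and MEST unmethylated, is already present in undifferentiated adult spermatogonia and is maintained through differentiation and meiosis into haploid cells. Establishment precedes the earliest stage sampled, although adult tissue cannot date it to fetal or postnatal life. Neither region changes appreciably across these stages, making this a sound baseline for the infertility work, without excluding rare abnormal cells or changes at individual CpGs.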